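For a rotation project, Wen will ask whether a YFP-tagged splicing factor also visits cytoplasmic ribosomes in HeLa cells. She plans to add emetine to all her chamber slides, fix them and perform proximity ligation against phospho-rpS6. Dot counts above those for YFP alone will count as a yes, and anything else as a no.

A negative answer would be unreliable. Emetine reduces this signal for one polysome-associated protein in HeLa cells, and could do so for Wen's. She should add drug-free chambers and, if stabilization is needed, replace emetine with cycloheximide at 100 µg/ml for 15 minutes. That preserves the known protein's signal, whereas 200 µg/ml for an hour lowers it. Calling any drop release would require measurements of both antibody targets and a sucrose gradient. She should retain the mild treatment only if its dots per cell match the drug-free count, and otherwise omit it.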